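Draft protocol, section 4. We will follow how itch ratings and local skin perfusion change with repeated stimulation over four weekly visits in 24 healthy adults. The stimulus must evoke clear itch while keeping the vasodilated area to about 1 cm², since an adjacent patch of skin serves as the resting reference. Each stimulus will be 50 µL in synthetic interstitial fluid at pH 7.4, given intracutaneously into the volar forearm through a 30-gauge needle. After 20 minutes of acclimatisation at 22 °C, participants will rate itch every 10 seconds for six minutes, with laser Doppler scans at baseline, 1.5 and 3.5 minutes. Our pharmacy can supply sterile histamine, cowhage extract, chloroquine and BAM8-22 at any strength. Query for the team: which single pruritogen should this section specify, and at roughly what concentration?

Laser Doppler responds to moving red cells, whatever opened the vessels, so we need to consider every way our injection could raise flow. An area of 1 cm² is a circle only about 11 mm across, and a 50 µL bleb will occupy a good part of it. We have room for local reddening, but hardly any for a spreading axon reflex.

That rules out histamine, since doses that itch reliably usually produce a flare several centimetres wide, and dilution tends to weaken the itch along with the flare. Chloroquine works well in mice, but it is an unreliable local pruritogen in people, and the high concentrations needed risk irritation and mast cell activation. Cowhage causes itch with little flare when delivered on spicules, but we would be injecting a crude plant extract. Its protease activity may vary, and four exposures to foreign protein carry a risk of sensitisation, which could look like the very change we want to follow.

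BAM8-22 is a defined peptide that activates MRGPRX1 on sensory fibres and can evoke itch without histamine. Can we therefore assume it gives no flare at any strength? We cannot, because a bleb exposes far more dermis than a spicule does, and cationic peptides at high concentration can activate mast cells through MRGPRX2. The released histamine would produce both itch and increased perfusion, so strong ratings would not warn us. This is a risk of generous dosing, and we can reduce it because the neuronal receptor typically responds at submicromolar concentrations. A few tens of micromolar should leave room for dilution and breakdown in the skin.

The needle itself also raises flow, particularly at the first scan, although a fine needle and neutral vehicle should keep that mostly local. Weekly spacing makes lingering acute desensitisation unlikely.

We should specify BAM8-22 at about 20 µM, which is roughly 40 µg/mL or 2 µg per injection. Before fixing the protocol, we should pilot that dose against vehicle in a few volunteers, scanning widely enough to include the reference patch. I am fairly confident of the agent, but the concentration is an estimate that could need a severalfold adjustment.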